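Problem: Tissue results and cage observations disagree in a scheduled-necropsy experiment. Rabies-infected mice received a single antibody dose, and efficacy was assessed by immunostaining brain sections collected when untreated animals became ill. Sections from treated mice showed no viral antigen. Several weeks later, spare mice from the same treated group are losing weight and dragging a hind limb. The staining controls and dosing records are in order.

Likely cause: The antibody may have delayed the infection's progress. A brain section describes one site on one day, and virus can persist where it was inoculated. It can resurge two to three weeks after treatment, even in immunologically normal mice, and kill more than two months after infection.

Remedy: Apply humane endpoints to the sick mice and test their brains for virus. Then revise the design.

1. Reserve a survival cohort for every dosing time and observe it for months. This matters most, because mice collected early cannot be counted as long-term survivors.
2. Add tissue collections during and after the possible rebound period.
3. Sample the inoculation site and spinal cord along with the brain.
4. Check negative staining by quantitative RT-PCR, including in animals that remain well to the end.

Limits: Laboratories report mixed outcomes, so confirm the pattern with your own virus, antibody and dose. Earlier injection is generally more protective, but verify that in the survival cohorts. Repeated doses or accompanying vaccination may change the picture.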